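Dear student,

It is tempting to dismiss an immune-sensor mutation when mutant and normal mice have equal intestinal IL-18, an inflammatory messenger. However, resident bacteria raise it in both, probably concealing a contribution that can show in mice reared without microbes.

Likewise, two synthetic links between organelles can support calcium transfer equally, yet differ once the cell's native link is depleted. The native contacts probably disguise the difference by doing the same job. Neither baseline is free of the influence under test.

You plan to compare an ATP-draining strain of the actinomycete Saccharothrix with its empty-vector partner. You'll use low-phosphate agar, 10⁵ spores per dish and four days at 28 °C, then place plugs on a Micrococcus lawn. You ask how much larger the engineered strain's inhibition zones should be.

Your treatment also has a natural counterpart, and wherever that acts on both groups, the gap closes. Nutrient exhaustion would be your resident bacteria or native link. The zones might barely differ, tempting you to abandon a useful strain.

In Streptomyces, a crowded plate can set off the control's antibiotic production, probably by starving it. Labs don't all agree, and your genus may differ, so please test it. Plate both strains at 10³, 10⁴ and 10⁵ spores on a constant 20 mL of agar. Make 10³ your starting comparison, and if the control is already strongly active there, use fewer spores or sample earlier.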